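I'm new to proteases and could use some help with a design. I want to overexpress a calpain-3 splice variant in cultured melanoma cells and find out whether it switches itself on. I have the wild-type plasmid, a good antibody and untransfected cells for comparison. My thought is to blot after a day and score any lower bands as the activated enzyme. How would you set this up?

Your only transfected construct has a working active site, so nothing shows which bands need it. In melanoma cells, the overexpressed variant hMp84 gives much the same fragments when catalytically dead. Assume that yours could too. Change your isoform's catalytic cysteine to serine, sequence it, and transfect it alongside wild type and empty vector in the same cells. Keep attached and floating cells at 24 hours, and compare them on one evenly loaded gel. Pursue only bands confined to the wild type as activity-dependent, and give shared bands no activation score.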